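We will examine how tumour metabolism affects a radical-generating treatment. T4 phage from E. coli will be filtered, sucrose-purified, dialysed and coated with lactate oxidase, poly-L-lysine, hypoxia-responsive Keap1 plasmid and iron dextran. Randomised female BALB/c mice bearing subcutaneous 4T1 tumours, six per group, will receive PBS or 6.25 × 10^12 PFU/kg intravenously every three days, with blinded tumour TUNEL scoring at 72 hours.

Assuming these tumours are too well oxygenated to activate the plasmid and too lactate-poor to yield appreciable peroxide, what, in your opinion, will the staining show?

Let's work from the syringe to the stained nucleus. A 20 g mouse receives about 1.25 × 10^11 PFU, roughly 40 μg of phage, and only the first dose has time to act by 72 hours. Liver and spleen will clear most of the coated particles, leaving perhaps a percent or so in the tumour. On our assumptions, the plasmid stays silent there, so Nrf2 defences remain intact, and the oxidase supplies little peroxide.

Could the carrier itself break tumour DNA? T4 cannot replicate in or lyse mammalian cells. Polylysine can damage membranes, but here it is largely complexed with phage and DNA, and the amount reaching the tumour should be well below toxic levels.

We should also follow what travels with the phage. Filtration and dialysis remove endotoxin poorly, and endotoxin can cause tumour necrosis through TNF. However, sucrose purification removes much of the bacterial debris, and polylysine tends to bind what remains. As rough estimates, substantial necrosis takes several to tens of micrograms per mouse, whereas a reasonably purified dose might carry a microgram or less. That merits the usual endotoxin assay for an injectable, but transient inflammation is likelier than appreciable tumour killing.

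Then we have the iron, which could react with endogenous peroxide. Even if we inject tens of micrograms, only a fraction of a microgram is likely to arrive. Much of that will enter macrophages and end up in ferritin, while catalase and peroxidases keep removing peroxide. We have little reason to expect enough radicals to fragment DNA widely.

So we expect TUNEL staining close to that of the PBS group, with scattered positive nuclei in viable tissue and perhaps patches of the spontaneous necrosis common in 4T1 tumours. Comparing equivalent viable regions should show no appreciable treatment-related increase.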